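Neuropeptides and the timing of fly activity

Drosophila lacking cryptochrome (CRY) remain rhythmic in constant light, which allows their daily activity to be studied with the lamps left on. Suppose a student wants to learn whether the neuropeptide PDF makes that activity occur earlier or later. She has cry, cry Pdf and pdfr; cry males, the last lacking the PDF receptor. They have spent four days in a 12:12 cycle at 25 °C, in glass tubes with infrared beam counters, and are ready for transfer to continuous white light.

The most important decision is to use several light intensities. The visual system still responds without CRY, and when PDF signaling is also missing, activity phase depends on brightness. The mechanism is unsettled. A cry Pdf stock can appear several hours delayed in dim light and several hours advanced in bright light, while a receptor mutant's delay may simply disappear. Because cry controls scarcely move, an experiment at one intensity can look clean and reproducible yet support the wrong generalization.

1. Assign about 30 flies per genotype to each of 30, 300 and 1,000 lux, measured at the tubes, at the same temperature. State the lamp type and preferably the irradiance, since lux compares poorly across spectra.
2. Collect nine days of data. Define each fly's phase as the peak of a cosine fitted to day two, since double-mutant rhythms last only four or five cycles.
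3. Give rhythmicity and period for each condition. Over half of the double mutants may score arrhythmic later in the record, and their shorter periods add drift even to early phases.
4. Compute circular means, then Δ = ((mutant − control + 12) mod 24) − 12 at each intensity. Positive values indicate later activity.
5. Bootstrap individual flies to test whether Δ depends on intensity. Insert intermediate levels wherever a jump nears twelve hours and its direction becomes uncertain.
6. Run the series again, allowing for two or three hours of variation between runs.

A general advance or delay is justified only when Δ keeps its sign across intensities. A result from one level should name that level and acknowledge that another could erase or reverse it.

These conclusions concern behavior. Showing that the clock shifted requires measuring PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and the CRY-positive dorsal lateral neurons. Constant darkness offers no shortcut, as the double mutants are mostly arrhythmic there.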